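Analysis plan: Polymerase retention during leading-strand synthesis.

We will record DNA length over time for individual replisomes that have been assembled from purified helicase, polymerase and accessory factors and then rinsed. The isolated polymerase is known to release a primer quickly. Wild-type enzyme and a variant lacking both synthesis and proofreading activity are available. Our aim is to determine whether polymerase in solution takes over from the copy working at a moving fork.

Primary contrast. Forks will receive buffer, wild type or dead variant, with both proteins matched across several concentrations. Shorter runs with variant than with wild type will suggest exchange. Similar increases over buffer will suggest noncatalytic stabilization. Comparing variant with buffer alone is insufficient, because extra polymerase may steady the helicase and offset any shortening. We will not infer exchange from the isolated enzyme's lifetime, since helicase contacts may greatly extend it.

Scoring. A pause will be at least three seconds below one tenth of the mean rate. Uninterrupted runs and total lengths will be analyzed separately. Inactive tethers will set the resolution, and exponential fits will exclude unresolved bins.

Supporting tests. We will measure unwinding by helicase alone with and without variant. We will also follow bulk synthesis under saturating variant. Normal growth that ends near the unchallenged single-molecule total length will be read as probable replacement after dissociation, and reported separately from displacement.

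Scope. Conclusions will cover only this strand and these concentrations. Binding of additional polymerases will remain an inference.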